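When does a reassuring measurement deserve belief? After months of storage, algae may retain a healthy-looking fluorescence ratio although no photosynthetic electron transport can be detected. The ratio describes what their surviving machinery might do, so activity must be measured under light.

A thawed protein may show no rise in light scattering with a small dose of additive, yet be almost wholly insoluble. The additive merely stops existing clumps from growing. Both readings test something easier than the outcome claimed.

**Exercise**

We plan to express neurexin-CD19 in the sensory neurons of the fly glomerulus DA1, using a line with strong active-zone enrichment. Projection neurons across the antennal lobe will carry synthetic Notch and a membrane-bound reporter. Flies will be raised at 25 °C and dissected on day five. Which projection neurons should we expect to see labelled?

**Solution**

A line picked for looking right has passed only the easier test, so its performance may be overrated. Enrichment corresponds to the fluorescence ratio and the flat trace. Activating partners alone corresponds to electron transport and solubility. Any shortfall would make DA1 seem more widely connected than it is.

Expect DA1 neurons, and be ready for uniglomerular neurons of other glomeruli too. Neurexin fusions can label these despite their enrichment, probably because some ligand remains at nonsynaptic contacts. Evidence from other groups is mixed, so count such cells in your own flies, and reject the ligand if they exceed driverless background. Put synaptobrevin and syndecan fusions through the same count as first-choice replacements. Don't eliminate either by staining, since syndecan can appear along axons and still trace selectively.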